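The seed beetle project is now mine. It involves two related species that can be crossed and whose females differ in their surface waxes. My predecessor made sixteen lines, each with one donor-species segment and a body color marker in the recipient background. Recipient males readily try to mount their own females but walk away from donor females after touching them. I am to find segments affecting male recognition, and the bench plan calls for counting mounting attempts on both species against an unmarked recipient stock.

That walking away concerns me. If several donor cues each put a male off, a segment could change his response to one and I would still see no mounting. The choice of female therefore matters more than extra replication. F1 females may carry the same cues weakly enough for one segment to make a visible difference. The basis for this idea is narrow and comes from flies, so I must check it in beetles.

I will begin by offering donor, F1 and recipient females to the plain stock and a few lines. I want a target that draws some attempts but is clearly second choice. I will also check that F1 females have the donor waxes, since they are unsuitable without the cue. Males carrying the whole relevant donor chromosome should favor them over recipient females. If we lack those males, pure donor males offer a weaker check.

Assuming that works, I will rear plenty of virgin F1 females and allocate each line's males equally to them and to recipient females. Donor females get a small spot check at most. My provisional criterion is courtship in at least three of 30 minutes, which I will adjust in the pilot and then fix. I should allow about 80 males per target per line to detect a gap approaching 30 percentage points.

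The unmarked stock is a poor yardstick, because the marker or the segments might depress all courtship. Instead, each line gets its own difference, the fraction courting F1 females minus the fraction courting recipients. I will run Fisher's exact tests with Holm correction and look for positive differences that stand out from the other lines.

Finally, I will offer males from promising lines recipient females coated with donor wax or solvent alone. I will not write off negative regions, especially where a remaining recipient copy could hide a recessive donor allele.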